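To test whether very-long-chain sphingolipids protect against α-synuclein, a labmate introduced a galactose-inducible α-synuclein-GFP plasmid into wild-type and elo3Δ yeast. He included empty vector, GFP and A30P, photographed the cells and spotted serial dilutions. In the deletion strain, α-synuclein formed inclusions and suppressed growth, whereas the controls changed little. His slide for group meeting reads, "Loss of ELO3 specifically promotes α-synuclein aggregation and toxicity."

Repeat the experiment with GFP anchored to the plasma membrane before using the word "specifically." Losing ELO3 displaces even this innocuous protein into puncta and can make it slightly toxic. None of his controls puts much load on membrane trafficking, so all three could look normal in a strain that mishandles membrane-targeted proteins generally.

He should fuse the nine C-terminal residues of Ras2 to the very end of GFP, where they can be lipidated. A Ste18 version is worth adding because it may travel by another route. If he has room for only four constructs, anchored GFP should replace empty vector, alongside α-synuclein, A30P and soluble GFP, all with one backbone and promoter.

Next he should establish that, in wild-type cells, the new protein reaches the periphery, does no harm and accumulates to roughly α-synuclein's level. Every construct then goes into both strains, under conditions where soluble GFP cells grow well. Any inhibitor he adds must also be applied to all four, starting low, since 5 µM fumonisin B1 or 1 µM myriocin can already affect some constructs strongly.

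He should score puncta about six hours into induction and growth at about three days. For each construct, he should divide growth in elo3Δ by growth in wild type, then set α-synuclein's ratio against anchored GFP's.

The slide's two claims need separate verdicts, because widespread puncta can come with little toxicity. If both proteins form puncta similarly, the images show a general handling defect and cannot establish specific aggregation. α-Synuclein may still cost more growth, and that extra cost alone is a candidate for specificity. Support for such an excess is qualitative, so he should measure it in independent transformants.

Even matching phenotypes would not prove one mechanism, since a lipid anchor differs from an amphipathic helix, and they would not settle what happens in neurons. Meanwhile, the slide should say that any abundant membrane-targeted protein might behave likewise.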